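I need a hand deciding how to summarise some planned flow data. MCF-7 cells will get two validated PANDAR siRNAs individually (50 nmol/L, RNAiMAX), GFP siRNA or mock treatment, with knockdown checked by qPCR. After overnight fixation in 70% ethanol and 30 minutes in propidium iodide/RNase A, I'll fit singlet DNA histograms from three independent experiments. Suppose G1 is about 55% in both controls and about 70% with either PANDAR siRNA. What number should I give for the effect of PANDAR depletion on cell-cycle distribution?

Propidium iodide staining after RNase treatment reports DNA content, so fitting singlet histograms gives the proportions of cells in G0/G1, S and G2/M. The clearest effect size is the absolute difference in those proportions. GFP siRNA is the appropriate reference because those cells also received lipid and a duplex, and its agreement with mock shows that introducing an siRNA does not itself shift G1.

Before attributing the difference to PANDAR, it is worth considering off-target silencing, which can occur at 50 nmol/L. Such effects depend mainly on each siRNA's sequence, particularly its seed. To explain your result, two different siRNAs would each have to hit unintended transcripts that move G1 in the same direction and by the same amount, while the GFP duplex did nothing. That is much less likely than an effect through their shared target. With knockdown confirmed by qPCR, their agreement is good grounds for assigning the shift to PANDAR depletion.

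The calculation is then 70% minus 55%. Work out that difference for each siRNA against the GFP control within each experiment, and give the mean with its standard deviation or confidence interval, using the three experiments as your replicates. Show the two siRNAs separately so that readers can see them agree. Include the fitted S and G2/M values, which together must fall from about 45% to 30%. Use percentage points, because "a 15% increase" is ambiguous and the relative increase is about 27%.

The number to report is an increase of about 15 percentage points in the G1 fraction, from about 55% in controls to about 70% with either PANDAR siRNA.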